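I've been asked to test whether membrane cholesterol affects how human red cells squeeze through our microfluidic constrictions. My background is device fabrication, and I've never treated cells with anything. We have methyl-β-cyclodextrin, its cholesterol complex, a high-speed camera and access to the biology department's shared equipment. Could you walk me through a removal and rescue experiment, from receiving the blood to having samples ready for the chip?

Split each donor's blood into sham, depleted and rescued samples, and run all three the same day. Arrange biosafety and ethics approval first, and ask a biology colleague to supervise your first blood handling.

Start with 2 to 4 mL of fresh EDTA or heparin blood. Spin at 800 g for 5 minutes and discard the plasma and pale layer above the red cells, whose white cells clog chips. Wash three times by gently resuspending in ten volumes of phosphate-buffered saline (PBS) with 5 mM glucose, spinning and removing the liquid.

For removal, put 50 µL packed cells into each of three tubes. Add 950 µL buffer to the sham and 950 µL fresh 3 mM methyl-β-cyclodextrin (about 4 mg/mL in buffer) to the others. Incubate for 30 minutes at 37 °C with gentle mixing, then wash three times. Pilot 1, 3 and 5 mM first, aiming for 20 to 30% cholesterol removal. Pink supernatant means cells are bursting, so reduce the dose.

For rescue, resuspend one depleted pellet to 1 mL in filtered cholesterol complex, starting at about 2.5 mM cyclodextrin, for an hour at 37 °C. Check whether the label's mass refers to cholesterol or the whole complex. Give the other tubes buffer for that hour, then wash everything three times.

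Save a counted aliquot of each for an Amplex Red cholesterol assay, extracting with isopropanol first because haemoglobin interferes. Aim for 90 to 110% of sham cholesterol per cell after rescue, adjusting loading time if needed. Check microscopically for smooth discs, and measure cell volume if possible, since size also affects transit.

Even with content restored, cholesterol-rich patches at the cell rim, which may help cells deform, can stay missing. Ask your colleague to label live aliquots with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C) and count rim and central patches by confocal microscopy. Call add-back complete only if these also match the sham. Otherwise, persistently slow transit does not rule out a role for cholesterol.

Finally, dilute the unlabelled cells to about 0.5% by volume in filtered buffer with 0.1% bovine serum albumin. Precoat the chip with 1% albumin for 30 minutes to limit sticking. Run within a few hours at fixed pressure and temperature, in random order, repeating the sham last to reveal fouling. Use at least three donors, treating each as one replicate.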